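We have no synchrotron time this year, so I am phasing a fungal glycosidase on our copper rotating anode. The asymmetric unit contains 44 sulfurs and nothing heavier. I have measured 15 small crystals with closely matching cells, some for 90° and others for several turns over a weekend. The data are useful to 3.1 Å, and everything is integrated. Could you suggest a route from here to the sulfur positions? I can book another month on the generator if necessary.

At the copper wavelength, your sulfurs give Bijvoet differences of only about 1%. Errors left by conventional scaling can bury these however long you collect, so remerge before booking.

1. Index all 15 data sets consistently and give them, unmerged, to phenix.scale_and_merge with Friedel mates separate. It scales locally and weights data sets to preserve anomalous differences. Include crystals whose own anomalous correlation is near zero.
2. Lower minimum_datafile_fraction from 0.30 to below your smallest-to-largest ratio of observation counts, or the short sweeps will be dropped.
3. Pass the merged intensities to SHELXC, cut where d″/σ falls to about 1.3–1.4, and run up to 10,000 SHELXD trials.
4. Look for a separate high-scoring group on the CCall against CCweak plot, and confirm it by density modification.

If the signal stays weak, spend the month on long, low-dose sweeps from good crystals, aiming for multiplicity in the hundreds and overall I/σ well above 100. These guides rest on little evidence, so also compare an AIMLESS or XSCALE merge in SHELXC.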